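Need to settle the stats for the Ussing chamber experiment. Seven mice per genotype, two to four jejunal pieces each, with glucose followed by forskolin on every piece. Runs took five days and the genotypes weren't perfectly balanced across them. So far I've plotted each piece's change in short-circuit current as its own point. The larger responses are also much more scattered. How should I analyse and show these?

Treat the mouse as the experimental unit, so n is seven per genotype. I'd fit a mixed model to the log of each piece's change in current per cm², with genotype and day as fixed effects and mouse as a random intercept. Logging handles scatter that grows with the response, and including day adjusts for the imbalance.

In R, with lmerTest loaded, use lmer(log(response) ~ genotype + factor(day) + (1 | mouse)), with Kenward-Roger degrees of freedom. Fit glucose and forskolin separately, applying Holm's correction if both are primary outcomes. Check the residuals, then report the back-transformed genotype ratio with its 95% confidence interval.

A simpler alternative is to average the logged values per mouse and fit genotype plus day, which should agree closely. If any responses are zero or negative, use untransformed mouse means and allow unequal variances.

Tabulate genotype by day first, because days with only one genotype contribute essentially nothing to the adjusted comparison. Exclude pieces by uniform criteria such as baseline resistance, and avoid using forskolin response as the cutoff, since it is an outcome.

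Show one panel per stimulus on a log axis, with pieces as faint dots, mouse geometric means as large symbols and the estimated ratio alongside. Give both mouse and piece counts in the legend.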